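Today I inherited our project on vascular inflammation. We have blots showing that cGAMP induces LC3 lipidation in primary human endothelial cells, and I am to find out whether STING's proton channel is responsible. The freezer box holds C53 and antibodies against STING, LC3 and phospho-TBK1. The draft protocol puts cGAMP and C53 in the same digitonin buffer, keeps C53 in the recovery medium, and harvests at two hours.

What would a missing LC3-II band tell me? Most lipidation occurs on vesicles that STING reaches by way of the Golgi. C53 present from the start can strand it in earlier puncta, so I could lose the band whether or not protons matter. Phospho-TBK1 would not warn me, because stranded STING still signals. Pretreating has the same flaw.

I need a schedule for these cells first. I will fix at 0, 30, 60, 90 and 120 minutes after cGAMP, staining STING, GM130 and LC3. For each cell, I will divide Golgi-overlapping STING intensity by total STING intensity. I want the peak, before LC3 puncta appear.

Then I will give cGAMP in digitonin for 5–10 minutes, restore plain medium, add C53 at that peak, and lyse at two hours. Dosing much later would leave completed lipidation intact. My controls will be cGAMP alone, C53 alone and both together.

Labs disagree about the trapping, so I will image every condition by confocal. If delayed C53 spares Golgi entry and exit but removes lipidation, I have pharmacological support for channel dependence.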